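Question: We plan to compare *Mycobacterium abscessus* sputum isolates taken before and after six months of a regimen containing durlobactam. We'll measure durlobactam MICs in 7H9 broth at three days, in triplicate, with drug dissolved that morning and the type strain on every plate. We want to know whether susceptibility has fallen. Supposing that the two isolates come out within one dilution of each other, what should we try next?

Best answer: Most people would blame degraded drug, but fresh solutions and a reference on every plate take care of that.

I'd look instead at the fact that all your measurements come from one way of growing the cells. An MIC describes a strain under particular conditions, and two strains that look alike under one set can differ sharply under another. Repeating the assay only repeats the conditions.

Your one condition is liquid culture, and for this drug and species it is known to understate resistance. Nobody knows why. You could report that nothing changed during treatment when the later isolate has become much less susceptible.

Acquired durlobactam resistance, especially from loss of the penicillin-binding protein PonA1, can raise the agar MIC more than sixteenfold in laboratory strains while moving the broth MIC twofold or not at all. So try agar dilution next. Prepare Middlebrook 7H10 in 48-well plates, with twofold dilutions from 1 to at least 128 mg/L and drug-free wells. Spot 15 µL of each culture at an OD600 of 0.05, testing both isolates and the type strain together, and read after five days at 37 °C. The type strain should give about 8 mg/L. Call a rise of fourfold or more reduced susceptibility once it repeats independently. Until then, report that broth testing cannot exclude resistance.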